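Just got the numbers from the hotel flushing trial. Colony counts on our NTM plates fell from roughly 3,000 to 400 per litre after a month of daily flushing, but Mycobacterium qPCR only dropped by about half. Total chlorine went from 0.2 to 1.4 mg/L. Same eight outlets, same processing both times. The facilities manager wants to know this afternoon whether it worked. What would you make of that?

The rise in chlorine shows that fresher water is reaching the outlets, but the 87% fall only applies to NTM if the colonies were confirmed. In stagnant, low-chlorine water, other organisms can survive decontamination and dominate antibiotic-free plates, so flushing may mostly have removed those. High heterotrophic counts would be a warning, and positive qPCR doesn't tell you what grew. If you still have plates from both rounds, acid-fast stain or identify at least 10% of colonies at random and multiply each sample's count by its own NTM fraction.

A real fall could also give a smaller qPCR drop, because DNA from dead cells still amplifies, though a twofold change is close to ordinary sampling and assay variation. Chlorine-injured cells may also fail to grow, so the plates could overstate the kill. Check that the bottles contained thiosulfate, since the higher residual would otherwise keep acting in transit. Also look at the eight outlets individually. A confirmed fall at seven or eight is convincing, whereas a stubborn one suggests a dead leg or fouled fitting.

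This afternoon I'd say: "Flushing restored the disinfectant level, and colony counts fell by nearly 90%, though mycobacteria themselves may have fallen less. They are still detectable and counts will probably rebound if we stop, so please continue daily flushing." There is no agreed safe NTM count, so avoid presenting this as clearance.

Resample in one and three months, with colony confirmation and heterotrophic counts, at the same interval after flushing, adding the incoming main and a few unflushed outlets to exclude a change in supply. If counts stall or climb, clean or replace aerators and showerheads and review hot water temperatures.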